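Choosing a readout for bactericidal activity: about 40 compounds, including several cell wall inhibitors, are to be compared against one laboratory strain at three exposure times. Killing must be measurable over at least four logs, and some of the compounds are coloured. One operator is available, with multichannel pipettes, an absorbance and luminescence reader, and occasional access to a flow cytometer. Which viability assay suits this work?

Use colony counts, miniaturised by spot plating, which cover four logs and are unaffected by colour. Expose about 10^6 CFU/mL in 96-well plates, make tenfold dilutions with the multichannel, and spot 10 µL onto well-dried square agar plates. Also plate 100 µL where killing is strong, lowering the detection limit from 100 to 10 CFU/mL. The 120 samples plus controls are manageable in one run, repeated on three days.

Watch for drug carryover, which shows as fewer colonies than expected in undiluted spots, and wash those samples before plating.

ATP luminescence is useful for prescreening a much larger library, but it and resazurin lack the range here. Cell wall inhibitors also cause filamentation and lysis, which distort ATP, absorbance and cytometry readings.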